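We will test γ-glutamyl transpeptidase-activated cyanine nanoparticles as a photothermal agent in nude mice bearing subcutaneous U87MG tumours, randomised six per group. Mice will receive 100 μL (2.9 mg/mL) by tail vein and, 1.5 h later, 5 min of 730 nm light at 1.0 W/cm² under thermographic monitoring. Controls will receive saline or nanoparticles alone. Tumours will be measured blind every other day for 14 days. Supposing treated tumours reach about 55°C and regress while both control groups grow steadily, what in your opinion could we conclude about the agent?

Your thermal camera reports surface temperature, whichever absorber produced the heat. Haemoglobin and other tissue components absorb some 730 nm light, and neither control is irradiated, so it is fair to ask what the laser would do without the agent.

To explain your result, tissue alone would have to warm by about 20°C, or at least hold the upper 40s for several minutes. However, haemoglobin and water absorb weakly at this wavelength, U87MG tumours are not melanotic, and the usual albino nude strains lack skin pigment. At 1.0 W/cm² for five minutes, I would roughly expect a rise of 3 to 8°C, ending near 40°C. Such brief, mild warming would not make established tumours regress. Laser heating will contribute a little, but it is an unlikely explanation for 55°C, and irradiating a few saline-injected mice would readily document its share.

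The readout also cannot tell you why the dye absorbs in the tumour. Particles that accumulate passively or are still circulating at 1.5 h could produce heat if their unactivated form absorbs at 730 nm. Attributing the effect to γ-glutamyl transpeptidase would need an inhibitor group or a non-cleavable analogue.

You could reasonably conclude that the nanoparticles are an effective photothermal agent in this model, causing regression over 14 days when irradiated and having no evident antitumour effect alone. The missing laser-only group is unlikely to change that reading, although enzyme-specific activation would remain to be shown.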